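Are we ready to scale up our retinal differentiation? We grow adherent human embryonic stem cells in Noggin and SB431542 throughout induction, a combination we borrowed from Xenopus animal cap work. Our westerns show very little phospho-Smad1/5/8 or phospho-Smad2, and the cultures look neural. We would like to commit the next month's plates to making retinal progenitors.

Calling those blots a success could mean mistaking other forebrain cells for retinal progenitors. Dual blockade promotes retina in frog caps, but sustaining it can repress eye-field genes in adherent human embryonic stem cells. Even restricting SB431542 to the first four days can impair their expression.

Before scaling up, split one batch into vehicle, Noggin, SB431542 and both. Measure eye-field transcripts, including RAX, and follow each group through to retina formation. Keep SB431542 only if it helps. The human evidence concerns transcripts from one line in defined medium with a Wnt inhibitor, and findings vary between labs, so your line needs its own test.

Blot every group too, because a BMP inhibitor may affect both pathways. In caps, Noggin can, and truncated type II BMP receptor can suppress Smad2 while BMP is only partly blocked. To credit anything to BMP alone, titrate the inhibitor and express each phospho-Smad/loading ratio relative to vehicle. Stay below the dose where phospho-Smad2 drops out of the control range, accepting that no effective dose may qualify.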